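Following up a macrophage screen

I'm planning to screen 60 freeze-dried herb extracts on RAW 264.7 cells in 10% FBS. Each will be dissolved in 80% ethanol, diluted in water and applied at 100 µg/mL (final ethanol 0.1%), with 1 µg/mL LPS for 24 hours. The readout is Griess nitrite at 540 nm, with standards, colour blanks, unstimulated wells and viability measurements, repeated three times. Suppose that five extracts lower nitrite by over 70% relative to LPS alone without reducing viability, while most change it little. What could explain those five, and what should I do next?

The Griess reaction measures an azo dye formed from nitrite, so a low signal could reflect less nitric oxide production, diversion of nitric oxide, or impaired colour development.

Ethanol can dampen macrophage responses, but 0.1% is about 17 mM and should have little effect against this strong LPS stimulus. Moreover, every extract carries the same amount. If solvent caused 70% inhibition, nearly all sixty would score, so the inactive majority rules it out.

Chemical interference is more credible because it varies between plants. Polyphenols and other reductants can scavenge nitric oxide or disrupt the Griess reaction, and colour blanks would miss both. Removing over 70% of roughly 20 to 50 µM nitrite would take an extract rich in compounds that remain reactive after a day in serum. That is possible for an individual hit, but less likely for all five. Cell loss is also unlikely given preserved viability, although a tetrazolium result deserves confirmation by cell counts because reductants can inflate it.

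The five most likely contain constituents that reduce LPS-driven nitric oxide production, commonly by limiting iNOS induction, or alternatively by inhibiting the enzyme or neutralising LPS. The next step is to spike known nitrite into extract-containing medium and check recovery, with a cell-free nitric oxide donor test for scavenging. Extracts that pass should undergo dose-response testing against a matched vehicle, followed by iNOS mRNA and protein, TNF and IL-6 measurements. A non-LPS stimulus will test for LPS neutralisation, and the strongest confirmed hits can then be fractionated.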